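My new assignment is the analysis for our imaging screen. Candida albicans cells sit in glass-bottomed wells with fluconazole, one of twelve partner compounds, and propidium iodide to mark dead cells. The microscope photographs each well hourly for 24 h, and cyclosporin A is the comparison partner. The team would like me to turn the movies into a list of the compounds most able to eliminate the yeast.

Most people would fit the rate at which cells turn red and compare it with cyclosporin. But the outcome depends on the few unstained cells, which may start budding after filming ends. Cyclosporin can permit regrowth by day three while an equally fast partner does not. I will therefore run wells to 72 h, resuspend and wash the cells, count colonies on drug-free agar, and rank by the log₁₀ fall from the starting count. The movies will describe early killing only. Regrowth is not established in these wells, so I will plate parallel wells daily to check.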